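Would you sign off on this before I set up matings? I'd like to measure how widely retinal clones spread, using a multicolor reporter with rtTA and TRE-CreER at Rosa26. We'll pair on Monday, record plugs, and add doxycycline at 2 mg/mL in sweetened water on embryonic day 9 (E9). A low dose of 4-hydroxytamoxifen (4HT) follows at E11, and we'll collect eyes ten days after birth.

Not quite yet. You're assuming that a promoter will be ready on demand after being ignored for much of embryonic development. One that has gone unexercised can become refractory, probably owing to epigenetic silencing, so the date of first induction matters as well as the dose.

In your cross, the vulnerable element is the Tet promoter driving CreER. When doxycycline arrives after about E5, this driver marks few or no ganglion cells, and I'd suspect the same for the clones you want. Because your 4HT dose is low, you would naturally blame that for the empty retinas, and lose more months raising it to no effect.

Bring doxycycline forward into the E2–E4 window while keeping 4HT at E11. I'd pilot 1 mg/mL from E3 until the day after injection, then find the 4HT dose that suits your reporter. Run some litters on doxycycline alone, and if they are labeled, use less or begin at E4.

Even on this schedule, labeling can come in patches, probably because certain early clones stayed inducible. A patch may therefore contain several recombination events. Go ahead with the E3 pilot, but inspect its spatial pattern and colors before treating any cluster as one clone marked at E11.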